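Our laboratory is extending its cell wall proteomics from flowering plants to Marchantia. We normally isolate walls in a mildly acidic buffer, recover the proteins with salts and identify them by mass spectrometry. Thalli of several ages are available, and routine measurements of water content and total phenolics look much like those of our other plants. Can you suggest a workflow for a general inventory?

Make one essential change: have the reducing agent TCEP in the buffer before you break any cells. Despite ordinary phenolic totals, mature thalli brown heavily in acid, which can compromise protein extraction and identification. DTT by itself cannot prevent this, nor can gel filtration undo it.

1. Make 5 mM sodium acetate with 0.4 M sucrose and around 1% polyvinylpolypyrrolidone. Right before use, dissolve **10 mM TCEP and 20 mM DTT** in it, add protease inhibitors and return the pH to 4.6.
2. Blend washed tips for 30 seconds at 4°C, using about 4 g if young or 35–40 g if mature.
3. Spin for 15 minutes at 30,000 g, repeating with 0.6 M and 1 M sucrose.
4. Rinse well with acetate over 25 µm mesh, pulverize in liquid nitrogen and freeze-dry.
5. Extract twice each with 0.2 M calcium chloride and 2 M lithium chloride in acetate, then combine and desalt.

The dose has not been optimized, so rehearse on your oldest plants. A tan extract that gives clear, reproducible gel bands is ready for analysis.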